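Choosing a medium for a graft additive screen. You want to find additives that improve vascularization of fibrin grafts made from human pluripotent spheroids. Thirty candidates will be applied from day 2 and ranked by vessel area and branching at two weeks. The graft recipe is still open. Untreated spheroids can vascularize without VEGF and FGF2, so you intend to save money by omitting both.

Risk: The ranking may hold only in that medium. In at least one line, controls end up similar with or without the factors, but DAPT abolishes evident vessels with them and only thins and shortens vessels without. The endothelial sheets induced by 8Br-cAMP are missed entirely in basal medium.

Fix: Test every candidate with and without 50 ng/ml VEGF plus 20 ng/ml FGF2. Compare it with vehicle in the matching medium, and score sheets and rounded cells separately from vessels. Make two rankings, and advance each winner together with the medium in which it worked.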